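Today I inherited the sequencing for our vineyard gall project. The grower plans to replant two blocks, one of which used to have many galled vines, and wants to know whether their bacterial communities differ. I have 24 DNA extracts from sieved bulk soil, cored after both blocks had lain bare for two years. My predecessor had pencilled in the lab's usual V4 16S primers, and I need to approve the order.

Would host DNA swamp these libraries? That happens with ground plant tissue, whose organelle rRNA genes amplify alongside bacterial ones. For actual galls, I'd pilot V5–V7 primers with size selection and add C3-capped blockers if needed, checking the reads myself because labs get mixed results.

But these extracts come from long-bare, sieved soil, where plant DNA will be a minor component. I'll approve V4 as planned, include a blank, discard stray organelle reads during routine classification, and compare the blocks at equal depth.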